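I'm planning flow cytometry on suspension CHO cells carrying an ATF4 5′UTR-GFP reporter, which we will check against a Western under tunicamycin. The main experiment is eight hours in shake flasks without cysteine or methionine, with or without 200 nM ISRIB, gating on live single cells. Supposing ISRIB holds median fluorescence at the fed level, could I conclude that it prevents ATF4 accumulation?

That conclusion borrows a calibration from a different treatment. Two signals that agree when one is strongly driven need not agree when it barely moves, because a remaining response can then sink into the noise. Here the borrowed calibration comes from ER stress, and GFP may have much less range in cells short of amino acids. You could declare ATF4 induction absent when it is merely smaller.

This happens with the luciferase version in HEK293T cells. ISRIB blocks both reporter and protein after tunicamycin, but during cysteine/methionine starvation it can block the reporter completely and the protein only partly. Weak reporter induction is one possible explanation. For GFP in CHO cells, it is a suspicion that needs testing.

So far, you could conclude only that reporter induction was undetectable. To go further, split each eight-hour sample between the cytometer and an ATF4 Western. Do this for fed, starved and tunicamycin-treated flasks, each with and without ISRIB. Check how far starvation raises fluorescence above replicate scatter, and report inhibition separately for the two methods. If the starved, drug-treated band lies between the fed and starved bands, call the block partial, whatever the histogram shows.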